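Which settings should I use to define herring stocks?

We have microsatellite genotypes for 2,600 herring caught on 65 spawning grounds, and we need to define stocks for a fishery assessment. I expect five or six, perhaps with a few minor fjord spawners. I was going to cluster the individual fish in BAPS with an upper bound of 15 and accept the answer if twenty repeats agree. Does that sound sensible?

Best answer: Get a score to beat by clustering the spawning grounds as groups first. Their best log marginal likelihood is attainable by your individual search too, provided fish, loci and model stay unchanged. Twenty matching repeats below it are twenty misses. This happens because the upper bound also restricts how finely BAPS initially splits the fish, so slightly distinct fjord stocks can vanish into larger ones. Try bounds of 100, 300, 500 and upward until you tie or beat that score and gains cease. If your version permits, also launch from the grouped solution.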